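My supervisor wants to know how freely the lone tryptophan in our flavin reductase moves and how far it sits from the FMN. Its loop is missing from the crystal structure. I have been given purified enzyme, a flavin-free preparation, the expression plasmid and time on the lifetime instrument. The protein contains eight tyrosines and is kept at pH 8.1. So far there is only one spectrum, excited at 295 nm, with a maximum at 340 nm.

Both answers depend on whose photons I am counting. Neutral tyrosine is excluded at 295 nm, but tyrosinate absorbs there and emits at 340-345 nm. The ionized fraction is 1/(1 + 10^(pKa − pH)), which is tiny for the textbook pKa of 10.5 but over half if the protein lowers it to 8. Any decay I recorded could be a mixture.

First, and most importantly, I will mutate the tryptophan away and measure that protein under matching concentration, pH and settings. Negligible emission lets me use the native residue.

If there is a band, I will record the mutant's 295 nm absorbance against pH, run free tyrosine beside it and fit the pKa. A transition near 8 would favour tyrosinate, though titration alone is thin evidence, so I must check purity, folding and the flavin spectrum. Subtracting the mutant gives only a rough correction, as the mutation may alter the background.

In that case I need 7-azatryptophan. I will grow a tryptophan auxotroph carrying our plasmid, wash the cells, starve them for about 30 minutes, add the analogue and induce. I will excite at 310-320 nm and detect near 380 nm, confirming that ordinary enzyme gives no band and labelled enzyme keeps its activity and kinetics.

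For motion, I will fit the anisotropy to r(t) = r₀exp(−t/θ). A θ near 1 ns means a mobile side chain, while one matching overall tumbling means a fixed one. Mobility would not prove exposure.

For distance, donor lifetimes with and without FMN give E = 1 − τDA/τD. Then R = R₀(1/E − 1)^(1/6), using the half-transfer distance R₀ for my actual donor. Removing FMN might rearrange the loop, so I will cross-check against enhanced flavin emission. Finally, R₀ varies as the sixth root of κ². The customary 2/3 assumes free rotation, and 0.02 would roughly halve my answer, so a fixed residue gets a range.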